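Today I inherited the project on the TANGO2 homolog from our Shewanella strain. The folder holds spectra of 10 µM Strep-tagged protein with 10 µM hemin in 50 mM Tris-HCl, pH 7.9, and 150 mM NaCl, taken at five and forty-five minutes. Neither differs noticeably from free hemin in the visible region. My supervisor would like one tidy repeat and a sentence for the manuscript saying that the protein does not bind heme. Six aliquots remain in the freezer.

The last scan was at forty-five minutes, and the buffer contains no reductant. A protein of this family can take upward of four hours to give even a weak Soret peak with ferric hemin. An exact repeat could simply reproduce a false negative.

I'll split the reaction and give one half 5 mM fresh dithiothreitol (DTT), which can make the peak emerge faster and rise higher. Both halves get their own protein-only and hemin-only tubes, started together, since DTT can change heme in air. Everything stays dark at 20 °C, with 300–600 nm scans at mixing, half an hour and every hour through six. After subtracting the buffer-corrected controls, I'll look for growth around 412 nm. Little is known about how timing varies among homologs, so any titration will use the plateau I observe.

If both halves stay flat, I'll try dithionite without oxygen. For now, the manuscript can say only that no Soret peak appeared within forty-five minutes without reductant, and that slow or reductant-dependent binding is untested.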